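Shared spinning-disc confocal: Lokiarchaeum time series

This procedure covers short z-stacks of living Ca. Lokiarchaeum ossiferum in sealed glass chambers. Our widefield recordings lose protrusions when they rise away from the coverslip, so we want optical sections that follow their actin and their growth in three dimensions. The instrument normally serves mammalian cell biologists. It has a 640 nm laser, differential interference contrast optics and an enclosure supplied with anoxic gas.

1. Bring original SPY650-FastAct. Whatever their merits in mammalian cells, FastAct_X and SiR-actin leave Lokiarchaeum almost dark, and optical sectioning cannot supply missing label.
2. Stain anaerobically at 1:1,000 for at least three hours, because briefer staining is unvalidated.
3. Map actin using the lowest laser power that reveals protrusions, to limit light damage.
4. Measure native growth by differential interference contrast in unstained cells from the same bottle, because the probe roughly halves the speed. That factor is tentative, so compare both chambers yourself.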